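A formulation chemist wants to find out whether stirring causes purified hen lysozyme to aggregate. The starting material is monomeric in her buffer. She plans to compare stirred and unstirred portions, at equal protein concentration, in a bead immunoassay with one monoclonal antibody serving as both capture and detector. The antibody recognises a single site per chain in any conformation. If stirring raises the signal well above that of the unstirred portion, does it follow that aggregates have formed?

The usual approach reads same-antibody signal as aggregation, and its flaw is that other things can connect two antibodies. In plasma assays for oligomeric proteins such as p53, controls can approach patient readings, perhaps because of native oligomers or anti-mouse antibodies. We can work out whether either route is open here.

1. A particle containing n chains offers at most n epitopes.
2. Capture occupies at least one, leaving at most n − 1 for the detector. Specific signal therefore requires n ≥ 2.
3. The possible contributions can be written as S = B + A + N + M. Here B is the assay background, A comes from aggregates, N from native oligomers, and M from bridging substances in the sample.
4. Her lysozyme is normally monomeric, so N = 0. It is purified and in buffer, so M = 0.
5. Hence S = B + A. With the same background in both portions, S(stirred) − S(unstirred) = A(stirred) − A(unstirred).

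The difference measures the change in aggregate signal. She should use the single antibody as planned and read a clear increase as aggregation.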